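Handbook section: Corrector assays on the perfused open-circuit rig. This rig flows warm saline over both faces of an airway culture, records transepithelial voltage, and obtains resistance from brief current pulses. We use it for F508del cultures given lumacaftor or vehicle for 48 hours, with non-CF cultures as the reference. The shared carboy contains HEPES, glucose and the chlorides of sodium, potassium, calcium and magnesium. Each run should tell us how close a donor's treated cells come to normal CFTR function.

A quick run from the shared carboy would probably understate rescue, perhaps by more than half. That saline has no phosphate, and its omission lowers corrected F508del current while sparing wild-type. Dividing by the reference therefore keeps the error. Steady traces and full inhibitor block will not reveal it.

1. Put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both perfusates. This step matters most, because phosphate supplied during culture does not protect the recording.
2. Cut KCl to offset the added 4.9 mM potassium. Use separate calcium and phosphate stocks to avoid precipitation, set pH 7.4 at 37°C after mixing, and inspect for cloudiness.
3. Leave sodium in the apical line, since phosphate does not help without it. Use sodium gluconate for any chloride gradient and amiloride to suppress sodium channel current.
4. Perfuse corrected, vehicle and non-CF cultures identically so that they are comparable. Apply forskolin and potentiator, followed by CFTRinh-172.
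5. Convert readings to equivalent current, V/R, and define I as the part the inhibitor removes. This includes CFTR activity present before stimulation.
6. Report 100 × I(corrected)/I(non-CF), together with the vehicle percentage to show the starting level.
7. Run sister inserts with and without phosphate at equal potassium, chloride and pH, because the evidence is narrow and needs confirming on this rig. I(with)/I(without) should exceed one for corrected cells and be near one for non-CF cells.
8. For a faster check, introduce pH-matched phosphate apically during a phosphate-free run and allow about ten minutes. Confirm any rise with CFTRinh-172, as phosphate transport can carry its own current.
9. Label old carboy results as phosphate-free and probably low. Remeasure those you need, because no fixed multiplier is known to hold across protocols.

This recipe exceeds plasma phosphate. The best concentration, the clinical relevance and the effect on other mutations are unknown.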